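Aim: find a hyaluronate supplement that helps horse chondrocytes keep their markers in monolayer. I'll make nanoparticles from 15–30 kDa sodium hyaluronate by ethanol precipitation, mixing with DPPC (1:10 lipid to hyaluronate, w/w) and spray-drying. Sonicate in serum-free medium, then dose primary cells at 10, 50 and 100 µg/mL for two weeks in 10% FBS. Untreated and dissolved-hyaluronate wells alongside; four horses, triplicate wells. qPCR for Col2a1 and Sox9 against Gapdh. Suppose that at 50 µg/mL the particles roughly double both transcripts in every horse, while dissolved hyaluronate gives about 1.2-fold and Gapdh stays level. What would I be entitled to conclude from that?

The horse is the unit of replication, so I have four paired comparisons. I'll average the triplicates and analyse the ΔCt values within each horse. A doubling is about one cycle, which triplicate wells should resolve, and it appears in every animal with Gapdh steady. The 1.2-fold change with dissolved hyaluronate is only about a quarter of a cycle, close to ordinary assay scatter. The particles beat it by roughly 1.7-fold.

Could the DPPC be doing this on its own? At this dose it contributes about 4.5 to 5 µg/mL, or roughly 6 to 7 µM. Medium with 10% FBS already carries, at a rough estimate, tens of µg/mL of phospholipid, much of it phosphatidylcholine, in every well. DPPC is an ordinary membrane lipid, and it would have to act as a potent, specific signal for that modest addition to double both Sox9 and Col2a1. That is unlikely. It is also part of the supplement I would actually use, so any contribution from it would not change which preparation I choose.

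I can conclude that the hyaluronate particle preparation at 50 µg/mL keeps Col2a1 and Sox9 transcripts at about twice the untreated level after two weeks in monolayer, consistently across these four horses, and does better than dissolved hyaluronate. It is the supplement to take forward.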